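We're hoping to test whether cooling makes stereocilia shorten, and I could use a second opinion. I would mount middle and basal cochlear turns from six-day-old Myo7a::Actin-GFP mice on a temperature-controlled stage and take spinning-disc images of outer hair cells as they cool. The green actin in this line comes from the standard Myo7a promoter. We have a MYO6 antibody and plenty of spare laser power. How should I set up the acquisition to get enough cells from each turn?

Most people would focus on the brightest row and turn up the laser until the others appear. That will not supply your sample. In this line at day six, the bright row is the inner hair cells. Outer hair cells express weakly at the apex, only occasionally in the middle turn and essentially never at the base, and extra light cannot reveal GFP that is absent.

Spend your first session on a few day-six cochleae stained for MYO6, which shows the hair cells regardless of GFP. Hold the settings constant. For each of the three turns, record the green fraction of inner cells and, separately, of outer cells.

If even the inner cells are dim, sort out the construct and detection. If they are bright while your targets are too faint, change driver. My first attempt would be Atoh1-Cre with a CAG promoter, a loxP-flanked stop, actin-GFP and a polyadenylation signal. I can't promise it will do better, so repeat the counts and check onset, expression in other cells and hearing. Begin cooling experiments when middle and basal outer cells both pass.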